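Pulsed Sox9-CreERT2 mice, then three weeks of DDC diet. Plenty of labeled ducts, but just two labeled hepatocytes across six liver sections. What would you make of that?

That is the expected result, and I'd read it as little or no duct contribution to hepatocytes. Three weeks of DDC produces a strong ductular reaction, but hepatocytes can still divide and so replace themselves. Your well-labeled ducts show that the induction worked.

I wouldn't call the two cells conversion yet. Most likely they were labeled at the pulse, since some periportal hepatocytes express low levels of Sox9. Next, injured hepatocytes switch on Sox9, so lingering tamoxifen could have labeled them if the diet began within a week or two of dosing. Tamoxifen-independent recombination is also possible. Rare true conversion would look the same in these sections.

The quickest check is to count labeled hepatocytes in pulsed littermates kept on normal chow. A similar frequency points to labeling at the pulse, which a lower dose reduces. Oil-only mice on DDC will reveal leakiness, and a three-week washout largely deals with carryover. Meanwhile, stain for HNF4α and CK19 and take confocal stacks, since a bright ductule against an unlabeled hepatocyte can fool you. Check an empty channel too, because DDC's porphyrin deposits fluoresce red.

To report it, use four or five mice per group and sample several lobes. Give labeled hepatocytes as a fraction of all those scored per mouse, alongside the percentage of CK19-positive cells labeled. Note whether they are single or clustered, as productive conversion should leave patches beside labeled ducts. A group given two weeks of recovery on normal chow would cover late differentiation.

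If you want to see substantial conversion, you'll need to block hepatocyte proliferation during injury, for example with AAV8-delivered p21 or hepatocyte β1-integrin deletion, or use much longer injury, such as about six months of thioacetamide. The p21 route is easier to combine with your tracing because it needs no second Cre. Should background labeling become a nuisance, Krt19-CreERT is more duct-specific, though less efficient.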